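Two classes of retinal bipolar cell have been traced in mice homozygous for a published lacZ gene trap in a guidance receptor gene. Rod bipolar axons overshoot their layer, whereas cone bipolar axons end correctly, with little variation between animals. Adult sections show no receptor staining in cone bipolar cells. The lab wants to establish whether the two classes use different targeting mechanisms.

Repeat the tracing in a verified germline deletion, and reassess expression in cone bipolar cells. The reason follows from how a trap works.

The cassette diverts splicing but usually leaves the coding exons in place. Suppose transcripts that skip it supply a fraction r of normal activity. In a simple model, rod bipolar cells need at least a, and cone bipolar cells need at least b. The tracings then imply b ≤ r < a.

Dispensability means b = 0, which follows only if r = 0. A severe rod bipolar defect does not establish that, and neither does low variance. You must therefore set r to zero yourself.

1. Choose a floxed allele whose recombination disrupts the coding sequence early, and mate carrier males with Sox2-Cre females.
2. Backcross offspring carrying the deletion for about five generations, selecting against Cre.
3. Intercross heterozygotes. Given normal viability, 40 pups offer about a 90% chance of at least six nulls and six wild types.
4. Verify protein loss on a western blot with a validated antibody.
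5. Trace both classes alongside trap mutants of the same age and background, keeping heterozygotes as a separate group.

If cone bipolar axons now go astray, the requirement is shared. If they remain normal, selectivity is supported for that readout and age.

Staining has a threshold too, and samples one place and time. Look for the receptor throughout development with a tagged allele, including axons and dendrites. To learn which cells must supply it, delete it in candidate populations singly and together, using floxed-over-deletion mice with deletion heterozygotes as the baseline.

Some traps do reach r = 0, and sparing by residual activity has been inferred from limited phenotypic evidence. Check your own line by assaying correctly spliced transcript and full-length protein.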